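A sparse colony on cysteine-free agar is conventionally ruled out as *Legionella pneumophila*, which is supposed to need cysteine. Yet some real isolates grow this way and, for unknown reasons, fail the antibody test too. Species-specific PCR identifies them.

Drug modellers often keep only receptor models that hold a compound in its crystal pose. They may thereby discard the best screening model, possibly because an unusually shaped pocket suits other compounds.

Both rules demand something that certain true cases lack.

**Exercise.**

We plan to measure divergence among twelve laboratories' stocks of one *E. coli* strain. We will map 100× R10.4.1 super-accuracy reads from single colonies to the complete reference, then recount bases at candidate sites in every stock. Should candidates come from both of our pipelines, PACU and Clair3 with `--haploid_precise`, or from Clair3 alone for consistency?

**Solution.** The second design examines only what one rule has admitted. Later checks can then remove false entries, but never restore true ones.

Here the requirement, like cysteine dependence or the crystal pose, is a homozygous label. Clair3 labels some well-supported SNPs heterozygous, for unclear reasons, and `--haploid_precise` silently discards them. A SNP dropped in every carrier is never recounted, so the stocks would look too alike.

Use both pipelines, since simply admitting all heterozygous calls adds more errors than it fixes. Filter each separately, starting near an allele frequency of 0.8, and keep repeats where reads map uniquely at normal depth. Pool the sites and recount in all twelve stocks, assigning N unless both strands show a clear majority. Investigate disagreements by rerunning Clair3 without the option, and restore a call only if PACU and the counts support it. Validate mapping against Illumina results for some stocks, and cross-check borderline groupings with polished assemblies.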